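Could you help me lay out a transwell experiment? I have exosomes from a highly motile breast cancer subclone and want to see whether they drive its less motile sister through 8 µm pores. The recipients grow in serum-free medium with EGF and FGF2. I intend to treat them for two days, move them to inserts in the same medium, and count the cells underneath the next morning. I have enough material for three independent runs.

Your recipients' own exosomes, together with EGF and FGF2, could mask an active preparation, so include a rescue test in run one. Find a GW4869 dose, trying 10–20 µM, that lowers vesicle release per cell while preserving viability throughout. Cross inhibitor or matched DMSO with donor exosomes (10 µg/mL protein) or plain liposomes, maintaining all four treatments in the inserts.

Your main comparison is exosomes versus liposomes under inhibition. More cells crossing means donor exosomes support migration when the recipients' supply is reduced. Evidence for this approach is limited, so check that inhibition itself lowers your counts.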